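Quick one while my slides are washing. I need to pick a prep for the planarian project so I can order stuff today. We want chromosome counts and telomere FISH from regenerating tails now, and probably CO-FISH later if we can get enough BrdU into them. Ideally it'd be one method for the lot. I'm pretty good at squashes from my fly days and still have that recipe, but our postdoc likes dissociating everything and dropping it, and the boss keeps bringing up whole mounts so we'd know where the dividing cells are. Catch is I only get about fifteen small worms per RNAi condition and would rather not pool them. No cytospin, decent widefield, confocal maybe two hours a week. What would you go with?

I'd go with squashes. You're already good at them, one tail gives one slide, and they suit counts, FISH and, with less acid, CO-FISH on your widefield. Dropping gives cleaner spreads but loses too many cells from small worms, so keep it as a fallback if cytoplasm spoils the FISH. Whole mounts won't give reliable counts, though phospho-histone H3 staining on three worms per condition would answer your boss's question.

Adapt the fly recipe on spare worms first. At two to three days after cutting, try 0.05% colchicine overnight, 20 minutes in distilled water, then 30 minutes in fresh, cold 3:1 methanol:acetic acid. Take the tissue beside the wound, since the blastema itself has few mitoses. Soften it in 60% acetic acid for five minutes, squash, freeze in liquid nitrogen, flip off the coverslip and dehydrate through ethanol.

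For CO-FISH, try replacing the fixing and softening with 4 to 5 minutes in 13% acetic acid/4% formaldehyde, since strong acid, even the usual 45%, can break DNA and give signal without BrdU. That's a fly testis recipe, so check that worm tissue still spreads and a no-BrdU control stays blank.

Today, order colchicine, formaldehyde, charged slides, siliconized coverslips, formamide, blocking reagent, RNase A, pepsin, DAPI mountant and, if wanted, the antibodies. Vertebrate telomere PNA probes work in planarians, so get both strands in different colors.

Add BrdU and anti-BrdU to test uptake early, but hold off on Hoechst 33258 and exonuclease III until that works. Keep each head in its own well, so you can match phenotype to karyotype and recut if it regrows.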